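Imaging a fluorescent lamin is supposed to tell us whether it joins the network beneath the nuclear membrane. But many lamins also carry a lipid tether, which can hold a poorly assembling mutant in the right place. To see the fault, you compare versions with the tether removed.

Likewise, bacteria lacking their transferrin receptor can thrive on that iron-carrying protein, probably by scavenging iron that escapes from it. Add enough chelator and they fail, while normal cells grow. Both defects become visible when the alternative is shut off.

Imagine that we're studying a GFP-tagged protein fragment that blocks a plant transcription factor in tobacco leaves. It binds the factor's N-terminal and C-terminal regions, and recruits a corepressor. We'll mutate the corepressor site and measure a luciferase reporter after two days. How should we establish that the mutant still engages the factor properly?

Here too there are two ways of staying attached. In a pull-down with the whole factor, one terminal contact could be our tether or scavenged iron, disguising loss of the other. We'd overrate the corepressor's part in any reporter change.

Whether this mutant has such a fault needs testing. We know that Alix Bro1-V I212D does: it binds complete Gag but not Gag without p6, so its lost inhibition might reflect lost nucleocapsid binding as well as lost CHMP4 binding. So co-precipitate our wild-type and mutant fragments with the whole factor and with each terminal deletion. If either contact vanishes together with corepressor binding, we must report both as possible explanations.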